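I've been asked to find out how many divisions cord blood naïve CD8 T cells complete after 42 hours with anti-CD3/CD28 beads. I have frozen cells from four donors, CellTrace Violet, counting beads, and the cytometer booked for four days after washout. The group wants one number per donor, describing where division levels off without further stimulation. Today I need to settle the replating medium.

My number depends on the last harvests. If I simply block endogenous IL-2, I'll have too few survivors by then to trust it. I'll therefore put 31.6 U/mL IL-2 in alongside the blockers, MQ1-17H12 anti-IL-2 at 5 µg/mL and basiliximab at 1 µg/mL. Overshooting their neutralizing capacity about threefold feels wrong, but under CD25 blockade it should keep cells alive and leave the burst unchanged. Since the recipe rests on one lab's work, I'll pilot it beside blockers alone, looking for better survival with equal mean division. If division rises, I'll reduce the IL-2.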